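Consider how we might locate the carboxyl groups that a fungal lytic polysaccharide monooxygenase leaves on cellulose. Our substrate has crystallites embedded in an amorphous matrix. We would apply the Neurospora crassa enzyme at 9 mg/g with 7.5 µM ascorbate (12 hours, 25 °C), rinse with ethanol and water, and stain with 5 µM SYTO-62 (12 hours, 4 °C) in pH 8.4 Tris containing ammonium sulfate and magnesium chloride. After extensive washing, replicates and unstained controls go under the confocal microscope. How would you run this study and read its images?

The stain relies on cationic SYTO-62 associating with new carboxylates, so check that your Neurospora enzyme oxidises C1. Oxidation at C4 gives ketones, which this approach would miss.

My main question is whether the dye would also mark untouched cellulose or residual enzyme. To mislead you, that binding would have to survive extensive washing and rival the signal from oxidation. Clean cellulose carries little charge, and the salts weaken incidental electrostatic binding. The enzyme is under 1% of the substrate mass even before rinsing. I would therefore expect modest background. Unstained samples only measure autofluorescence, so include stained samples lacking enzyme or ascorbate to set the baseline.

The ascorbate is low, supporting roughly 7.5 nmol of oxidations per millilitre. That limits bulk conversion, but sites concentrated on exposed surfaces should be enough for fluorescence imaging.

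I would run the treatment and staining as proposed. Locate crystallites independently by transmitted or polarised light, collect z-stacks at fixed, unsaturated settings, and compare background-corrected intensities over crystallites and matrix at similar depths. Expect bright rims or patches on exposed crystallites, with a dimmer matrix and faint controls. Read signal that requires both enzyme and ascorbate as a relative map of accessible carboxyl groups remaining on the solid, since soluble oxidised fragments will have washed away.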